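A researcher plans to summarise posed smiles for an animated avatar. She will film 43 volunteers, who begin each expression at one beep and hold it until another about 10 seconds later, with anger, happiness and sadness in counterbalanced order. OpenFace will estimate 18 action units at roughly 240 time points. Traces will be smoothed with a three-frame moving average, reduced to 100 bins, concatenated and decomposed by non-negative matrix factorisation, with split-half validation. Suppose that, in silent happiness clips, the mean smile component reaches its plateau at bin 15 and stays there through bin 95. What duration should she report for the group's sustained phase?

Ten seconds divided into 100 bins gives about 0.1 seconds per bin, so the plateau runs from roughly 1.5 to 9.5 seconds after the first beep. Binning does not align the movements themselves, which would matter if volunteers started smiling seconds apart. Here, everyone responds to the same cues in clips of nearly equal length, so onsets should differ by only a few tenths of a second. That slightly softens the edges of the mean curve but barely changes a plateau spanning 80 bin intervals. She should report a sustained phase of about 8 seconds.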